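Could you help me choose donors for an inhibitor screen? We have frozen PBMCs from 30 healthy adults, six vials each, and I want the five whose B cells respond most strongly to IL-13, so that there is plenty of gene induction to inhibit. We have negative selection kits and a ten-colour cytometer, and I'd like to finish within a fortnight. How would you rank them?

Your screen needs a response that takes hours to develop, so ask how much of that process your selection assay would witness. Any test taken partway along a pathway gives full marks to samples that fail further on. Mouse geneticists meet this when they replace both basic residues at a protein's cleavage site: its amount, location and pairing can look normal while the animals resemble knockouts, possibly through structural damage or loss of necessary cleavage.

For you, the tempting early test is STAT6 phosphorylation. It could select donors with hardly any induction to inhibit. People express varying amounts of a short-tailed IL-13Rα1 isoform, which still triggers pSTAT6 but activates many genes weakly and opposes the full-length receptor. The donor evidence is limited, so I can't say how many would mislead you.

Choose on next-day CD23 instead. Culture each donor's purified B cells with and without 20 ng/mL IL-13 for about 24 hours, then stain for viability, CD19 and CD23. Rank on the percentage of live B cells positive with cytokine, minus that in the untreated culture. Keep a 30-minute pSTAT6 aliquot as supporting information, and confirm your five from a second vial.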